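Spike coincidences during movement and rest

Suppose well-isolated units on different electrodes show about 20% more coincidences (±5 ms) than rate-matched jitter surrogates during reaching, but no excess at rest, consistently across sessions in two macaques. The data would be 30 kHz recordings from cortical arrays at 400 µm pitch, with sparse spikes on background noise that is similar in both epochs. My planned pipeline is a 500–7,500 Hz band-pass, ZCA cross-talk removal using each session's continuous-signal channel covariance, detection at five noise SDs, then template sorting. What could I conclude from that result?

You could conclude that these units show excess fine-timescale synchrony during reaching, beyond what rate changes slower than your jitter window explain, with none detectable at rest.

The surrogates account for higher firing during movement, and the effect repeats across sessions and both animals. ZCA mixes channels, so it could in principle copy spikes between electrodes. However, with sparse spikes its weights mainly reflect background noise, and any copies should be small, usually inverted, and unlikely to pass both a five-SD threshold and template sorting. The same transform also acts on similar noise in both epochs, so artificial coincidences should appear at rest too. At 400 µm, electrodes rarely record the same neuron.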